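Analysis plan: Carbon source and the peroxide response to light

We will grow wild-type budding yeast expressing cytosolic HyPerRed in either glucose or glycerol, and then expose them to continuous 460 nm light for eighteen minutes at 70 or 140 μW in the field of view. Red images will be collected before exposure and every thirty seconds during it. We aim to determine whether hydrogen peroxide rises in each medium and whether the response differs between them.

Use the ratio of normalized HyPerRed to normalized C199S fluorescence as the primary outcome. Separate cells expressing this peroxide-insensitive variant will undergo the identical imaging schedule in each medium at each power. For every sensor cell, we will compute:

R(t) = [F(t)/F(0)] ÷ mean of [C(t)/C(0)]

Here F is the sensor cell's fluorescence, C is that of a reference cell matched for medium and power, and time zero is the image before exposure.

Baseline normalization alone is unsuitable. In continuously blue-lit yeast, HyPerRed shows a plateau of a couple of minutes followed by a steady decline, even as peroxide increases, probably because bleaching dominates the response. The fading also depends on power, which would confound the comparison of 70 with 140 μW. We will not detrend with a curve fitted to the sensor, as that could remove real, gradual change.

R is a relative measure and assumes that the probes fade proportionally alike. We will interpret R above 1 as a peroxide increase and compare the two media on R at each power.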